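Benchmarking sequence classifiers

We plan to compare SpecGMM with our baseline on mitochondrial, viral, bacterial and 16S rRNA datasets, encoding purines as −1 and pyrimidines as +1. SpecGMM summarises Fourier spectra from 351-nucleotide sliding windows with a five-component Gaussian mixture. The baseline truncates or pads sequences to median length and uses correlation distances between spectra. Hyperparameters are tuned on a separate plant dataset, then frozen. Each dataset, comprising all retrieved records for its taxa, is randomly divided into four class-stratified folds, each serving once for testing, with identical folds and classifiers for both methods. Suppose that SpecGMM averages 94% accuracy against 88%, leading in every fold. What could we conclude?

Let's ask what our standard tools assume. Random cross-validation estimates performance on new material when records are reasonably independent. Sequence databases contain near-identical strains and repeated 16S genes, so some test records will have close relatives in training, and both accuracies probably overstate performance on unfamiliar lineages.

Could that create the six-point gap? It would have to help SpecGMM considerably more than the baseline. Yet both get the same relatives, and correlation between whole-sequence spectra is well suited to recognising near-copies, whereas a five-component summary discards much individual detail. If, for illustration, half our records were duplicates that both methods always got right, the gap on the remainder would be twelve points. Relatives with different lengths could favour SpecGMM, but shared easy cases are more likely to compress the gap than to create it.

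The baseline has its own assumption, that sequences are comparable in length, as complete animal mitochondrial genomes usually are. Viral and bacterial records often aren't, so truncation discards sequence and padding changes spectra. That could explain a good part of the lead, but coping with variable length is a real advantage. It only stops us crediting the Gaussian mixture specifically.

We can conclude that SpecGMM classifies these datasets more accurately than this baseline, by about six points, with matched folds and independent tuning making the comparison fair. We should report each dataset separately, and use similarity-clustered folds before quoting an accuracy for novel lineages. We would expect both scores to fall there, with SpecGMM probably still ahead.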